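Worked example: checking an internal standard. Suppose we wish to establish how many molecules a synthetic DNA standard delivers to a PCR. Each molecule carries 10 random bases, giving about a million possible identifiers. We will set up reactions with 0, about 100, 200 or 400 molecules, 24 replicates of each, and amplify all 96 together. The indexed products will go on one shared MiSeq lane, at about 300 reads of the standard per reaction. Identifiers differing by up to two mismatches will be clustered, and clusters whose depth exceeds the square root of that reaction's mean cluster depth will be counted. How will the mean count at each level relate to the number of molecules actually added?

I'll start with how many reads each molecule gets. Sharing 300 reads among 100, 200 or 400 molecules gives averages of 3, 1.5 and 0.75. That worries me, because a nearly complete count needs almost every molecule to clear the threshold.

Assuming even amplification and Poisson sampling, I would see about 95, 155 and 211 identifiers. Their mean depths would be about 3.2, 1.9 and 1.4, with square roots of 1.8, 1.4 and 1.2. A cluster therefore needs at least two reads at every level. The fractions of molecules achieving that are about 80%, 44% and 17%, so the loss is severe and grows with input.

Could errors push the counts back up? Most erroneous identifiers fall within two mismatches of their parent, and the remainder are usually singletons that fail the threshold. Chance merging of real identifiers shifts counts by only a few. Neither offsets the undersampling, and uneven amplification would change the exact figures without restoring proportionality.

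I expect mean counts near zero for the blanks and roughly 80, 90 and 70 for inputs of 100, 200 and 400. The response will be almost flat, and may fall at the top, since 300 reads can never support more than 150 clusters of two. Replication will only make those biased means precise. I would resequence at roughly 20 to 50 reads per molecule, or 8,000 to 20,000 standard reads per reaction, and confirm by subsampling that the counts plateau.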